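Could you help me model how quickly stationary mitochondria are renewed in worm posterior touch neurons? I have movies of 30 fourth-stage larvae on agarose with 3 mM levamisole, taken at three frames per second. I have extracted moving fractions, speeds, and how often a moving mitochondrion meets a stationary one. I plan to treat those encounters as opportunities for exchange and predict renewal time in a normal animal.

Remeasure your inputs in a drug-free membrane device before fitting anything. Expect levamisole to have roughly doubled your moving fraction while cutting anterograde speed by around a quarter. Encounters can also become more frequent, making predicted renewal too fast. You cannot assume these biases cancel, or simply halve everything. The evidence is limited, so check it in your strain.

1. Record about 15 stage-matched larvae each with device only, levamisole only, and both. Keep device pressure and drug exposure uniform.

2. Standardize region and recording time. Require at least 0.6 μm of travel over five frames, and confirm subthreshold jitter and equal detection of faint movers.

3. For every worm, calculate movers/total, encounters per stationary mitochondrion per hour, and directional speed and flux. Flux per hour per 100 μm equals 100 × movers / (hours × micrometers), and its noisiness may demand more animals.

4. Test fractions by ANOVA with corrected pairwise comparisons. A combined group matching levamisole alone implicates the drug, while one matching the device alone suggests mounting.

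Fit the model to untreated animals only, and state that it describes restrained worms.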